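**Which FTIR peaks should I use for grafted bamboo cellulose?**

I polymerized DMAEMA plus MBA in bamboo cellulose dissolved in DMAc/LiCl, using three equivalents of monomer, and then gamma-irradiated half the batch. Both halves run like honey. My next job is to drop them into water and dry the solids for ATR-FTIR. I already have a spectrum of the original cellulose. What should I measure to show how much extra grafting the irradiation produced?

**Best answer:** Use I(1724)/I(897) as a relative index, but hold off on the water. Your liquids may contain crosslinked PDMAEMA beads of around 30 µm, which become impossible to wash out once cellulose solidifies around them. They can raise that ratio tenfold or more and exaggerate irradiation's benefit.

First mix one volume of sample with four of DMAc/LiCl, centrifuge (1,450 × g, ten minutes), and put the supernatant through a 10–16 µm frit. Precipitate, wash and dry what passes through. Measure an unseparated portion alongside it to see how much the beads contributed.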